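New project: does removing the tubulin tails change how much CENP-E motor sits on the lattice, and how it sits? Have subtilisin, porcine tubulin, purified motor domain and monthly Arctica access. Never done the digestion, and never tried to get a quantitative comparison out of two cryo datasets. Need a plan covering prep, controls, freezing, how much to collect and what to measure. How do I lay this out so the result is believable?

Measure how much binds by pelleting, and use cryo-EM for how it sits, because occupancy varies too much between grids to carry the claim alone.

- Split one batch of taxol microtubules into digested and mock-treated halves. Pilot subtilisin at 1:100 by weight, at 30 to 37 °C for 10 to 120 minutes. Stop with 2 mM fresh PMSF and pellet through a cushion.

- Check cleavage by gel and tail-specific antibodies, since β tubulin is cut before α. Confirm that the motor stays intact with the washed microtubules, as leftover protease could mimic weaker binding.

- Measure binding curves from three independent digests, in AMP-PNP and ADP, with and without 50 to 100 mM added KCl. Tail effects may only show when binding is weak. Include motor-only controls.

- Freeze both samples together with about 20 µM motor and 2 mM AMP-PNP, making three or four grids each. Digested microtubules tend to bundle, so check them in negative stain first.

- Collect both in one session with identical settings, starting with 1,000 to 2,000 movies each, plus a small set of each lattice without motor, then repeat with a fresh digest.

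- Process with seam correction, matching protofilament number, particle count and resolution. Compare motor density relative to tubulin, occupied site fractions and motor orientation after aligning on tubulin.

- If motor density or the 80 Å layer line weakens while pelleting is unchanged, the heads may be bound but wobbling. Check by integrating all density outside the wall in aligned segment averages, scaled on tubulin with the bare baseline subtracted. An unchanged total suggests disorder rather than lost motor.

Split each dataset by whole microtubules to estimate noise, and believe only differences that exceed it and recur in the second preparation.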